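A crisp band on an immunoblot can represent only a minority of a receptor. An antibody against its HA tag can bind the immature protein while missing the mature, sugar-bearing form. Nobody knows why, but an antibody against another tag reveals both.

Similarly, chemists who track excited molecules by knocking out electrons with light can overlook an intermediate, possibly because that state needs more energy than the pulse provides. The mechanisms differ, but each detector covers only some forms of its target.

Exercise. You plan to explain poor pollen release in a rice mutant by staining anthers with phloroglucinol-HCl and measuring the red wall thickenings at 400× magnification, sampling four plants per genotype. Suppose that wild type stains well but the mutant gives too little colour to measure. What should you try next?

Solution. A lone selective readout cannot distinguish absence from an undetectable form. Phloroglucinol, like the antibody or pulse, has restricted reach, mainly coniferaldehyde residues. Scoring the thickenings as missing could exaggerate lignin loss and wrongly implicate opening.

Arabidopsis anthers can be almost unstainable yet retain lignin autofluorescence and open normally, their low output being due to pollen abortion. This is thinly documented, and only a suspicion for rice.

Change detectors by imaging wall autofluorescence at 405 nm excitation, remembering that other phenolics in grass walls also fluoresce. Then section anthers through flowering and apply Alexander stain to intact ones, looking for collapsed green grains. Whatever complementation shows, withhold "likely impairs dehiscence" unless opening fails or lags with pollen still inside.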